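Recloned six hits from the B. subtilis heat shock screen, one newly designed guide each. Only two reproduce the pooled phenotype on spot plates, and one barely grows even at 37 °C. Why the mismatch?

The likeliest reason is that you changed both the guide and the assay. A new guide can repress much more or less strongly than the screen's guides, so the failures don't yet show that those hits were false. Spot plates are also blunt. A 10% growth disadvantage gives about twofold depletion over ten generations in a pool, yet is nearly invisible in tenfold spots, and growth on a hot plate tests something different from surviving a brief shock in liquid.

Some hits may still be wrong, especially any that rested on one guide or low counts. Go back and see whether several guides agreed across replicates, and whether they dropped relative to an unheated, induced control. Check the operons too, because the phenotype may belong to a downstream gene.

The sick strain probably has a strong knockdown of an essential gene, or of one upstream of an essential gene. Streak it with and without inducer. If it recovers without, titrate the inducer until growth at 37 °C is near normal, then test heat. If it stays sick, leaky dCas9 may be enough to hurt it, as the common xylose system represses about threefold uninduced, so use a weaker or mismatched guide. Compare three independent transformants to exclude a bad clone, and work from fresh stocks because suppressors take over quickly.

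Next I'd clone the two best original guides for each unresolved gene, sequence them, and test them beside the new guide using the screen's exact medium, induction and heat treatment. Count colonies before and after heating, or compete each against a marked non-targeting strain, always normalizing to its own unheated culture. If only the original guides work, RT-qPCR will help separate the explanations: poor repression means your new guide is weak, while equal repression suggests the originals act off-target. For nonessential genes that remain ambiguous, the BKE or BKK deletion strain, followed by complementation, is the cleanest independent test.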